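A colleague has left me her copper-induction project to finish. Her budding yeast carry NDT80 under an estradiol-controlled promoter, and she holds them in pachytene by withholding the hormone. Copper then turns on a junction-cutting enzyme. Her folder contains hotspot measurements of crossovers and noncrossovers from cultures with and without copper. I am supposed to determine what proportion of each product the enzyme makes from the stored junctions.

Without Ndt80, these cells should keep forming breaks just as deletion mutants do. Her enzyme probably cuts fresh intermediates otherwise headed for noncrossovers, so subtracting the copper-free culture could falsely suggest crossover specificity.

I will introduce Rec104 anchor-away, let junctions build normally, and then block further breaks with rapamycin. Copper goes in only after both products plateau, which I will time in a rapamycin-only pilot. My ratio will be new crossovers over new noncrossovers within one culture, counted from copper addition. Roughly one would indicate little or no bias.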